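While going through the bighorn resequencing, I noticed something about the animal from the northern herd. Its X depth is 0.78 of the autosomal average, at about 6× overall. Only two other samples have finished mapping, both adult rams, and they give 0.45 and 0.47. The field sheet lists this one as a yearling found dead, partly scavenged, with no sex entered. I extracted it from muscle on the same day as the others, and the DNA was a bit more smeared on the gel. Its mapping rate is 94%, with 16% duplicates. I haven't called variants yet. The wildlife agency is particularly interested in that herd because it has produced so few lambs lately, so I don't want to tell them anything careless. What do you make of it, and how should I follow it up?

This is most likely a normal female. Check which reference you used: on the domestic sheep assembly Oar_v4.0, X depth can run low in both sexes even with good DNA, putting ewes around three quarters of autosomal depth. Incomplete assembly is the suspected cause. Other references may behave differently, but your rams being below 0.5 fits such a shift.

As more samples finish, plot their ratios, including known ewes processed identically, and set cutoffs between the two clusters. For Oar_v4.0 at mapping quality 20, start by calling female if the ratio's 95% confidence interval lies above 0.65, and male if it lies below 0.50.

The quickest independent test is depth over single-copy, male-specific Y regions, relative to autosomes and compared with your rams. If your reference lacks a Y, remap with the domestic sheep Y added.

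1. Essentially no Y supports a female, even if X stays near 0.78.
2. Y well above trace but below the rams' level suggests mixed male and female DNA. Look for two mitochondrial haplotypes and excess heterozygosity, and compare alleles with that day's other extractions. Re-extract from the interior of the tissue.
3. Y at the rams' level suggests a male with inflated X depth or, rarely, XXY.

If it falls outside both clusters, degraded DNA may have given uneven coverage. Recalculate X depth for all animals using medians of 100 kb windows of similar GC content, excluding duplicates, repeats, the pseudoautosomal region and mapping quality below 30. If it remains an outlier, or X and Y conflict, sequence a fresh extraction, preferably from ear or skin. Only if that agrees would I consider XX/XY chimerism or a sex chromosome abnormality.

For now, tell the agency that it is probably female, pending confirmation. Nothing here yet links this animal to the poor lamb numbers.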